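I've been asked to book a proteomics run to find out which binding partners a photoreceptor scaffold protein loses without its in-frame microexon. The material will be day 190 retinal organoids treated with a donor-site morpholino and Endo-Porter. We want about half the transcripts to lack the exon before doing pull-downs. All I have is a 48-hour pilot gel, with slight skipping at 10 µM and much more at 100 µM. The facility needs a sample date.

The date depends on when I can have healthy tissue with enough altered protein. Two days at 100 µM is tempting, but toxicity sets in around 25 µM, and I could end up cataloguing cell injury.

That faint low-dose band needn't be the ceiling. In tissue this mature, skipping can accumulate for weeks, to something like a third at a month. Weekly dosing can carry it past half, which is what we need. Protein turnover may add further delay.

So I'll give 10 µM on days 0, 7, 14 and 21, and provisionally book day 28, with a fallback two weeks later. Age-matched organoids get control oligo on the same schedule. I'll track feeds and lactate dehydrogenase release.

Those expectations have narrow support, so weekly RT-PCR on spare organoids will decide the harvest, using 100 × skipped / (skipped + full-length). If we're short of 50%, I keep dosing and take the later slot.

Skipping could also lower the amount of scaffold. I'll normalize partners to recovered bait and include an all-isoform knockdown.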